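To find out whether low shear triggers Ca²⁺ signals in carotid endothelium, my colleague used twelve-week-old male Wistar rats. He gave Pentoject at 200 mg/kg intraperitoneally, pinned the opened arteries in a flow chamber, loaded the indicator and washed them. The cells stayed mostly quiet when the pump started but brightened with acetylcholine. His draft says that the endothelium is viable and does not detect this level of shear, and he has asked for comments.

The conclusion should wait, because Pentoject can itself produce this pattern. It can almost eliminate the carotid flow response, and the suppression outlasts dissection, loading and washing. The acetylcholine signal shows that the cells are alive, but says little about flow sensing. Shear probably works through the release of endothelial acetylcholine, a step that the applied agonist would bypass.

I recommend repeating the work as follows. The first change matters far more than the rest.

1. Euthanise with a rising CO₂ concentration at the fill rate approved locally. To protect the carotids, confirm death by femoral exsanguination or another approved procedure away from the neck.
2. Document the procedure and each drug administered. Any pentobarbital entry needs its brand, manufacturer, batch and excipients. Dose and generic name are insufficient, since Euthatal at an equal dose can leave the response intact.
3. Should an injection be unavoidable, compare flow responses after the intended product and after CO₂ in a few rats beforehand. Do so again after any change of product.
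4. Make the physiological saline fresh, including 5 mM glucose and 2 mM pyruvate. Expect peaks about a quarter smaller without pyruvate.
5. Deliver agonist-free flow at roughly 2–2.5 dyn/cm², calculated as 6ηQ/(wh²). Here η is viscosity in poise, Q is flow in cm³/s, w is channel width in cm, and h is the fluid depth over the endothelium in cm. Almost the whole field should respond, and do so again 20 minutes later.
6. Give 100 nM acetylcholine as a separate challenge, and state the percentage of responders for both stimuli. If neither works, look for damage or weak loading. If only acetylcholine works, verify perfusion and revisit drug exposure.

Support for the brand effect comes from a single laboratory, and a role for excipients is unproven. The repeat with CO₂ will show whether it explains his recordings.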